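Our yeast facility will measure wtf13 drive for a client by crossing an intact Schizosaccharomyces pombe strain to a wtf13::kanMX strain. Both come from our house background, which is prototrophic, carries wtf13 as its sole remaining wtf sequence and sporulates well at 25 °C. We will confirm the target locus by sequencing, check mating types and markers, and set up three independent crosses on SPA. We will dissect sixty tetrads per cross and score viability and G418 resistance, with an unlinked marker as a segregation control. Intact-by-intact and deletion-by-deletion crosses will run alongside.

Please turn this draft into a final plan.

The usual worry with a wtf cross is that another family member suppresses the driver or kills spores on its own account. With wtf13 as the only wtf sequence in a shared background, neither has an obvious source. The shared background also makes spore death from chromosome rearrangements unlikely, and sequencing will catch a wrong or altered allele before any dissection time is spent.

I wondered whether sixty tetrads per cross would be enough. Without drive, each cross gives up to 240 colonies, half of them G418 resistant. Strong drive would leave about 120, nearly all sensitive, with most tetrads showing two live spores. Even treating spores as independent, the sampling error on transmission is only three to five percentage points per cross, and two to three when pooled. A shift from 50% to 65% would be clear, and I would expect a considerably larger one from an unsuppressed driver.

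Spore death from handling or from the cassette could imitate killing, but handling losses should fall equally on both alleles, and a cassette defect would show in the deletion-by-deletion cross. The intact-by-intact cross shows whether the antidote protects fully, while the unlinked marker would expose a general segregation or scoring problem. There is some risk of underestimating drive if doomed spores look abnormal and the dissector favours tidy asci. However, an ascus with two protected and two poisoned spores should be the common type here, so I doubt that this preference could conceal the effect. Dissection also records the dead spores directly and keeps unmated parental cells out of the counts.

I would adopt the draft unchanged as the final plan. Verify the strains, run the three crosses and both homozygous controls on SPA at 25 °C, dissect sixty tetrads per cross, and report viability and the transmission of both markers.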